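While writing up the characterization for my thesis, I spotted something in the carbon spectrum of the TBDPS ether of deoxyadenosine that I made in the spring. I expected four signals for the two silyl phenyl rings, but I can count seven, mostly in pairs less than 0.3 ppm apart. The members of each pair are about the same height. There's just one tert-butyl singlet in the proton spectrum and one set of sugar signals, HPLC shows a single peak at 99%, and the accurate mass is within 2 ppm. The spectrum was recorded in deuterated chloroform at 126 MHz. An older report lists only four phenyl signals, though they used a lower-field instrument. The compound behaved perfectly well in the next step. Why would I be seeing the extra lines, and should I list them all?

Nothing is wrong with your compound. The two phenyl rings on silicon are diastereotopic because the sugar is chiral, so they have slightly different environments however freely the bonds rotate. Each can give its own ipso, ortho, meta and para signal, making eight in all. You see seven because one pair happens to coincide.

The equal heights within each pair fit this explanation, as do the single tert-butyl signal, single set of sugar signals and clean HPLC trace. The older report probably either didn't resolve the pairs at lower field or merged them when rounding.

Yes, list all seven. Use two decimal places wherever rounding to one would make distinct lines look identical. Expect the ortho carbons near 135.5 ppm, ipso near 133, para near 130 and meta near 128. The unpaired line is the coincident one, and it will probably be about twice as tall as you would otherwise expect. If you give carbon counts, each resolved ipso or para line is 1C and each resolved ortho or meta line is 2C, with the overlapping signal counting double, for a total of twelve.

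There's no need to repurify or rerun anything. A short note will satisfy an examiner: "The diastereotopic phenyl groups give separate carbon signals, with one pair coincident."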